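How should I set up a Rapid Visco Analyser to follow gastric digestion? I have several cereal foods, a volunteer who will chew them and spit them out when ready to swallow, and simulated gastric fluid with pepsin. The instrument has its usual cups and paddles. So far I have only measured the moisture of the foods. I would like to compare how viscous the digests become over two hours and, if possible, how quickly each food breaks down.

Most people would load the ordinary cup and press start, perhaps trimming the paddle to prevent jams. However, a chewed bolus is a cohesive lump in thin liquid, and in a smooth cup the paddle can simply drag it around. Breakdown is delayed and the reading represents the digest poorly. Trimming probably makes this worse, because the lump needs something stationary to break against.

1. Keep the standard paddle and fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the cup wall, 120° apart. This is the essential change, and it narrows the minimum gap from 1.9 mm to about 1 mm. Confirm that the paddle turns freely and the fixing withstands warm acid.
2. Discard the first three boluses while chewing and salivation settle, then measure bolus dry matter for each food.
3. Weigh out 3.1 g divided by the dry matter fraction. Add water to 25% solids, then dilute 1:1 with gastric fluid containing pepsin and enough acid for pH 3, giving about 25 ml.
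4. Stir at 120 rpm and 37 °C for 120 minutes, logging every second from the start.
5. Make the first run a pilot and look for a lump riding on the paddle. Adjust baffles or speed if needed, then keep both fixed for triplicates in random order.
6. Neutralise with bicarbonate and wet-sieve that day, on meshes from about 3 mm to 0.25 mm, to confirm breakdown.

Compare foods by their final baseline viscosity. Keep the trace unsmoothed, because brief spikes probably mark fragments catching at the baffles. The time they stop suggests relative disintegration speed, though they cannot size or count fragments.

The altered geometry makes the viscosities comparative. These settings have had limited testing, so do not skip the pilot.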